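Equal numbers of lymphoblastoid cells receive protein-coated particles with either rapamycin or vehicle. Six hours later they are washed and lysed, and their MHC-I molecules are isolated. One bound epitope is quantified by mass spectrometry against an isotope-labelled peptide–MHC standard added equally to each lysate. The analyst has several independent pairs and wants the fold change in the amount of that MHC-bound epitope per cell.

When T-cell IFN-γ is the readout, rapamycin can add general suppression that calls for a matched peptide control. Here the epitope is measured directly, so the ordinary ratio works.

Each peak area equals amount multiplied by recovery and instrument response. The standard shares both factors, so Q = epitope area / standard area = epitope amount / standard amount. With equal standards and cell numbers, Q(drug) / Q(vehicle) is therefore the desired fold change. Average its logarithm across pairs, calculate a t-based confidence interval, and exponentiate.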